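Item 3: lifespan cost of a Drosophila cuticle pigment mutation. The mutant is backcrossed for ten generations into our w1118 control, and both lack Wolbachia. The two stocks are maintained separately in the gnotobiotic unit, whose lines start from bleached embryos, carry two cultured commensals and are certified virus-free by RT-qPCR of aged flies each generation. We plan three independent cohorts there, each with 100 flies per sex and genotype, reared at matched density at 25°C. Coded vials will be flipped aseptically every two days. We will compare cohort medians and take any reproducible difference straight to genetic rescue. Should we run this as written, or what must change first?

Suppose the mutants die earlier in all three cohorts, and we ask what besides the pigment gene could have done it. With separately maintained stocks, our strongest suspect would be something infectious that travels with one of them, since it would reappear in every cohort and look just like a genetic effect. But both lack Wolbachia, both start from bleached embryos with the same two commensals, and virus testing is repeated each generation in aged flies, where persistent infection should be easiest to detect. Aseptic flipping preserves that state during the assay. If the mutant handles those commensals differently, that is part of its phenotype.

Genetic background comes next. Ten backcrosses remove nearly all unlinked donor material, although a segment around the mutation will remain, and separate stocks can drift. Either could give us a reproducible difference. However, restoring the pigment gene should not correct a lifespan defect caused by a neighboring allele or by drift, and rescue is already our next step. More backcrossing now would buy us little.

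We could also be misled by rearing or scoring. Matched density deals with larval crowding, and two-day flips limit deaths on deteriorating food. Pigmentation may reveal the genotype despite the codes, but calling a fly dead leaves little room for judgment. Flies sharing a vial are not fully independent, yet comparing cohort medians avoids treating them as though they were. A hundred per sex and genotype, three times over, could miss a very small cost but should reveal one large enough to pursue by rescue.

We should run this as written and take any reproducible difference to genetic rescue. I am confident that the design is sound for that purpose, and nothing needs to change first.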